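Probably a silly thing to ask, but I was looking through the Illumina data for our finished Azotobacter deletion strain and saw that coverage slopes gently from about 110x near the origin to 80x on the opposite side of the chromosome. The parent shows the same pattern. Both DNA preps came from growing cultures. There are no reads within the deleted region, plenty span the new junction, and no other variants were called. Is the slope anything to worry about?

No, that slope is normal for DNA from growing cultures. Replication starts at the origin and runs both ways toward the terminus, so cells partway through a round carry more copies of the DNA near the origin. Your ratio of about 1.4 is unremarkable, and the matching pattern in the parent shows that the deletion didn't cause it.

The absence of reads within the deleted region is especially reassuring in Azotobacter, which can carry many chromosome copies, because it indicates that the deletion has fully segregated. Together with the junction reads and the lack of other variants, that gives you a well-validated strain, so go ahead and use it.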